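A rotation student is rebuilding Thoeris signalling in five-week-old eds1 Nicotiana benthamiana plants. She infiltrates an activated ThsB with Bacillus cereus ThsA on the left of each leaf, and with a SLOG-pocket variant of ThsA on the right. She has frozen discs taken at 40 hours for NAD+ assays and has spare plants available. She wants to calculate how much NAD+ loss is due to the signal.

Write wild-type depletion as B + S, its baseline plus the signal's contribution. A mutant that cannot sense signal gives its own baseline, M. Subtraction yields S + (B − M), which equals S only when M = B.

Because SLOG apparently also restrains catalysis, pocket damage can make M exceed B, even lethally. Therefore, measure both baselines against empty vector in these plants, without ThsB and at comparable protein levels. M > B indicates autoactivity. Obtain S directly by comparing wild-type ThsA plus active ThsB with wild-type ThsA plus catalytically dead ThsB.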